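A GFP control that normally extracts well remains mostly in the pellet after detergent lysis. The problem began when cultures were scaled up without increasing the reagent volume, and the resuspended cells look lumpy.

Most likely there is now too little reagent for the cell mass, so the cells are neither dispersing nor lysing fully. Weigh the wet pellet and scale the reagent to it, typically 4 to 5 mL per gram, or up to 10 mL if it stays thick.

- Break up the lumps first, since detergent cannot reach cells inside them. Loosen the pellet, add reagent gradually and pipette until smooth, then mix for 15 to 20 minutes at room temperature.
- If the lumps are stringy, released DNA is trapping material. Add DNase I at about 10 µg/mL with 1 to 2 mM magnesium chloride and no EDTA.
- For E. coli that still lyses slowly, add 0.2 mg/mL lysozyme or freeze and thaw the pellet.

The quickest check is to resuspend a little of the leftover pellet in plenty of fresh reagent and spin again. A green supernatant confirms the diagnosis, and you can rescue the rest the same way.

If it stays in the pellet, look under a microscope. Intact, evenly green cells call for sonication if you just need the protein. For solubility comparisons, freeze and thaw every sample instead, since sonication may disperse fluorescent aggregates into the supernatant. That doesn't always happen, so compare both methods on split cultures before switching. Bright spots at the poles suggest inclusion bodies from changed growth conditions, so fill flasks to no more than a fifth and induce at 20 to 25 °C.

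Freezing large harvests as several small, weighed pellets makes resuspension much easier.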